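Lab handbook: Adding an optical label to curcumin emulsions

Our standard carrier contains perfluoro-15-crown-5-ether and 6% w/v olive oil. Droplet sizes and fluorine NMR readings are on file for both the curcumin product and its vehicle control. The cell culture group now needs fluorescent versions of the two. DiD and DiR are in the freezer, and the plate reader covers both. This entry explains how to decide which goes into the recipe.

A quick choice by wavelength would wrongly pass both dyes. Curcumin depresses DiD fluorescence in shared droplets while largely sparing DiR.

1. Start with DiR, but verify it, because this ranking rests on few formulations.
2. Prepare product and vehicle with identical oil, cosolvent and processing, since oil alone can change brightness.
3. Resuspend and read triplicates from neat to 1:16 at fixed gain, so that signals are comparable.
4. Calculate (product − blank)/(vehicle − blank) at each dilution to isolate the drug's effect.
5. Require 1 within batch variation, or calibrate separately, because dimming can masquerade as lower uptake.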